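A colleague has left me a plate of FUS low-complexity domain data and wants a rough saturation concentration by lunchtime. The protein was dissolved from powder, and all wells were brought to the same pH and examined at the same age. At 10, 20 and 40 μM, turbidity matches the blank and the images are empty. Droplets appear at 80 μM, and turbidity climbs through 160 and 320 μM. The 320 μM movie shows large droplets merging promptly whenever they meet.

This looks like an onset between 40 and 80 μM. Can I take the clear wells at face value?

Low turbidity misleads when a sticky domain is so concentrated that it gets stuck as minute droplets that neither fuse nor scatter much. A heavily loaded well can then pass for one near saturation, and diluting it may make it cloudier. I would expect that trouble at the top of a series. Our top well has large droplets that merge on contact, so this preparation isn't stalling over the range tested. The clear wells are simply the ones with the least protein.

I'll do the normal analysis, then. I'll subtract the buffer blank, plot turbidity against concentration, and bracket the onset between the last well without droplets and the first with them. My reply will give an apparent saturation concentration of 40 to 80 μM, along with the buffer, temperature and sample age. Twofold spacing doesn't justify a sharper figure, and the bracket is enough for the rough answer requested.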